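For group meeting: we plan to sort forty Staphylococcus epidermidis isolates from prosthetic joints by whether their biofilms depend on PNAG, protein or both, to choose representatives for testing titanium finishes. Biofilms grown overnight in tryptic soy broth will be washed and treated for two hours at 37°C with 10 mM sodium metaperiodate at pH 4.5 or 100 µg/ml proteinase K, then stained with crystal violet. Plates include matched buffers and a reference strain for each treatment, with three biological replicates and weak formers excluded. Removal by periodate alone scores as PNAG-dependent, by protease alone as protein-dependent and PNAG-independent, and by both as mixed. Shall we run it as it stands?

Could acidity or washing alone remove biofilm? The matched buffers cover that. Excluding weak formers and using three replicates should keep staining noise manageable.

Are the two treatments equivalent tests of dependence? Proteinase K cuts a protein's backbone. What does periodate do to PNAG? The polymer is linked through positions 1 and 6, leaving neighbouring hydroxyls at carbons 3 and 4. Periodate cleaves between those carbons. That opens the sugar ring but leaves the chain connected. So PNAG can be oxidised without being cut into pieces, and a biofilm that depends on it may stay attached and still stain, though results differ between labs and some see no such resistance.

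How would that affect the scoring? A PNAG-dependent isolate could appear resistant to both treatments. Worse, a mixed biofilm could yield only to protease and be called PNAG-independent. That label would rest entirely on an unreliable negative. Periodate also oxidises other sugars and some amino acids, so even removal is not specific.

Doesn't the reference strain protect against this? Only partly. It was presumably chosen because it responds. It shows that the reagent is active, but clinical isolates may differ in thickness and in the proteins and teichoic acids holding their matrix together. I am confident about the chemistry. I cannot predict how many of the forty would be misclassified, but even a few could become the wrong representatives for the titanium work.

I would replace periodate with dispersin B, which hydrolyses the PNAG backbone. Run it with its own matched buffer and a known PNAG-dependent strain, and keep the proteinase K arm as planned. Then assign the three classes from the two enzyme responses.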